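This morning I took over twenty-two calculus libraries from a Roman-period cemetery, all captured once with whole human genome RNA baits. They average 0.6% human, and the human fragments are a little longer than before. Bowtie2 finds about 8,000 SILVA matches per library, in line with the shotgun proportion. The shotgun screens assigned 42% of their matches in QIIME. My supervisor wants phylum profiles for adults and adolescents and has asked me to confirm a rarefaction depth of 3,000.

A quick answer of 8,000 × 0.42 = 3,360 could overstate my usable reads twofold, and rarefying to 3,000 might then eliminate most of the cemetery. Capture can halve OTU assignment even with low human content, longer human fragments, and a normal 16S proportion like mine.

I need a third factor, the ratio of captured to shotgun assignment rates. Taking 0.5 gives 8,000 × 0.42 × 0.5 = 1,680 reads. That ratio is not firmly established, so I will put several screens and their captured counterparts through identical processing and calculate it myself. If it is low, I will check the failed reads for human sequence, low complexity, and chimeras.

Keeping 3,000 would probably require about twice the sequencing, which is worthwhile only if duplication shows that new molecules remain. Otherwise I will choose a lower depth from the real assigned counts, perhaps near 1,500.

Phylum proportions should still resemble the shotgun ones, which I will verify at matched depth. I will make no promises about genera, diversity, or function without separate checks.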